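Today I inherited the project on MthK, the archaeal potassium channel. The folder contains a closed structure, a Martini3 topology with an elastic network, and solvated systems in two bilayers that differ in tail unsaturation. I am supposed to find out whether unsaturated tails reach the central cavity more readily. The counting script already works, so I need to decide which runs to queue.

I need to settle the water first. If this cavity dewets atomistically, my model could still keep it wet, suppressing entry and changing the apparent effect of unsaturation. That concern rests on BK alone, so I'll measure hydration here.

I'll queue each bilayer twice with matching settings. One copy stays wet. In the other, I'll empty the cavity and add a sphere that repels only water, tuned until just the cavity stays dry. Then I'll calculate the unsaturation effect separately for each pair. If it disappears on drying, my conclusion must say so.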